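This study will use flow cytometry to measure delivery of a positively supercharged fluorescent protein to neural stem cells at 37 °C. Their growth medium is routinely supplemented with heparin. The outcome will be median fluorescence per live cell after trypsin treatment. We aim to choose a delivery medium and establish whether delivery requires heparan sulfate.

Comparing only supplemented and unsupplemented medium could mislead. Long-chain heparin raises one cationic protein's signal up to fivefold at low doses in CHO cells at 37 °C and blocks it at high doses, whereas even low doses inhibit another cationic peptide. Mixing ratios therefore cannot settle our case.

We will test zero heparin and 25, 8, 3 and 1 proteins per chain, adding more if none inhibits. Dependence will be judged by heparinase pretreatment in heparin-free medium. We will adopt the brightest condition that surface-quenched confocal imaging confirms as internal delivery.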